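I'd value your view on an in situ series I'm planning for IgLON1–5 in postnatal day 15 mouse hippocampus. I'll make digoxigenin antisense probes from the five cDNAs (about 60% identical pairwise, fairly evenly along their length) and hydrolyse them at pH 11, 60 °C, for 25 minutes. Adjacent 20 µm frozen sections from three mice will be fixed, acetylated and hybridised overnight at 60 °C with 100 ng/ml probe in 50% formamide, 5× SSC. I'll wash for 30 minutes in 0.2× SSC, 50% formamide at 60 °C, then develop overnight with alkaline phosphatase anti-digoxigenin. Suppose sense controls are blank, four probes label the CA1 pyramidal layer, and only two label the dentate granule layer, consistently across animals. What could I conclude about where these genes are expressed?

With five relatives, my first thought is whether a probe could be reporting another member's transcript. That would need a mismatched duplex to survive your wash. At roughly 1 °C of melting temperature lost per percent mismatch, 60% identity costs several tens of degrees, and 0.2× SSC with 50% formamide at 60 °C is already stringent for a perfect match. Hydrolysis could matter if it released fragments from a nearly identical stretch, but your similarity is evenly spread. Cross-hybridisation is therefore very unlikely to explain the labelling.

The blank sense controls argue against general probe sticking, and agreement across three mice makes the pattern convincing. Probes that label CA1 but not the dentate in the same section also have their own internal positive control.

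I would conclude that at postnatal day 15, four IgLON genes are detectably expressed in the CA1 pyramidal layer and two in the dentate granule layer, with unlabelled layers being below detection for that transcript. The family has real, gene-specific regional expression in the hippocampus.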